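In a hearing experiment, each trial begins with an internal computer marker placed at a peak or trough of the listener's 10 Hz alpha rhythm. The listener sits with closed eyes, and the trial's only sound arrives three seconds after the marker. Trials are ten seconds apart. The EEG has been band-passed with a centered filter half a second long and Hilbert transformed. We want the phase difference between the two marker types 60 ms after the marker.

Write the filtered analytic signals as z(t) = ±A exp(i2πft) + E(t), where A is alpha amplitude, f is frequency and E is the filtered evoked response. When a nearby response spreads backward and E outweighs A, both angles approach that of E, however accurate the targeting.

Here the filter at 60 ms reaches forward to 310 ms, and the sound comes at three seconds. E is therefore effectively zero. Use the existing Hilbert phases and subtract their circular means. Each advances about 360° × 10 × 0.06 = 216°, preserving a separation near 180°.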